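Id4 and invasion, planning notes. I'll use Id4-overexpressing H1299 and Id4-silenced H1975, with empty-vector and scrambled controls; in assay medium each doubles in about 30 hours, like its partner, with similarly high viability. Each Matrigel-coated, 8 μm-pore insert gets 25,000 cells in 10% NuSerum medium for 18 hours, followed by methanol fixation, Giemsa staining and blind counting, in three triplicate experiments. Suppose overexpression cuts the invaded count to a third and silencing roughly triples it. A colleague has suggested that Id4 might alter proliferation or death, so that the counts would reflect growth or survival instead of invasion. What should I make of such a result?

The count beneath an insert depends on how many cells cross and on any division or death before fixation, so the colleague's suggestion can be tested with arithmetic. With a 30-hour doubling time, a population grows about 1.5-fold in 18 hours. Even complete arrest of the overexpressing cells would therefore lower their count only to about two thirds of control, well short of one third. For growth to triple the silenced count, those cells would need to double roughly every eight hours. In fact, each line doubles at the same rate as its partner in the assay medium, so growth should contribute almost nothing.

Death would have to be similarly drastic, removing about two thirds of the overexpressing H1299 cells and two thirds of the scrambled H1975 controls within 18 hours. Similarly high viability argues strongly against that. Death occurring only on Matrigel is not strictly excluded, but basement membrane matrix generally supports survival, and nothing here suggests losses on that scale.

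A remaining consideration is an artefact of the manipulations, such as an off-target effect of silencing or an unphysiological level of overexpression. Either could affect one arm. However, two unrelated artefacts would be needed to produce opposite, matching effects in two cell lines, which is much less likely than a shared dependence on Id4.

The result should be read as good evidence that Id4 suppresses invasion through Matrigel in these cells, with roughly threefold effects that proliferation and survival cannot plausibly explain. The measured doubling times and viabilities, reported beside the counts, answer the colleague. Uncoated inserts would be useful only for the further question of whether Id4 acts on general motility or specifically on matrix penetration.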